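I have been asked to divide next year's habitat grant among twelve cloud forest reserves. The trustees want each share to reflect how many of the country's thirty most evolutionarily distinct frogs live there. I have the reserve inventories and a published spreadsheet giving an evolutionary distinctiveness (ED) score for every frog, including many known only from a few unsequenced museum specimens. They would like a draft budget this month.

The budget depends on which thirty frogs qualify, and the unsequenced ones probably have imputed scores. Sorting everything together could send money to reserves simply because their frogs are poorly studied. Genus means tend to run high, while sharing out relatives' ED runs low, even when tree-derived scores hold up.

I'll flag the imputed rows and identify their method first. Unless none could plausibly qualify, I need to recalculate. I'll take the best-sampled dated frog phylogeny, fix its molecular topology, constrain missing species to their genera or families, and sample complete trees. On each, ED = Σ(L/n), adding every root-to-tip branch length divided by its number of descendant species.

Only after ranking by median ED will I filter to our country. Repeating the allocation on each tree will show which reserves have uncertain shares.

Evidence on these biases is mixed, so I'll check median log(old/new) separately for imputed and tree-derived frogs. If recalculation proves impossible, imputed frogs need independent evidence for admission or exclusion, and funding that hinges on unresolved species stays provisional.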